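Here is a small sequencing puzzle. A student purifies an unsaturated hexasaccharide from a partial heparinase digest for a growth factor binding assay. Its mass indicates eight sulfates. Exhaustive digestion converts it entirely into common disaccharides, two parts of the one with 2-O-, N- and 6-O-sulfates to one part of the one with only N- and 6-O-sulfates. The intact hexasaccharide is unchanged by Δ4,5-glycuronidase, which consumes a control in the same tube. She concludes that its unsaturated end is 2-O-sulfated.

Should we believe her? Ask whether anything besides a 2-O-sulfate is likely to have stopped the enzyme. With 3-O-sulfated tetrasaccharides, the answer is yes. They often resist with a free terminal 2-OH, and a missing 6-O-sulfate on the next residue probably contributes. For those, we would assign the position with Δ4,5 2-O-sulfatase and check the ultraviolet maximum.

Now count her sulfates. Three plus three plus two makes eight, all accounted for by common disaccharides, with none left for a 3-position. Her fragment is a hexasaccharide, and whichever unit comes first, its glucosamine has the 6-O-sulfate that the enzyme favors. The internal control also shows that the enzyme worked in that very tube.

We therefore read resistance in the usual way and place a trisulfated unit at the unsaturated end. Her conclusion stands without a sulfatase experiment. What remains open is whether the disulfated unit lies in the middle or at the reducing end, and that is where her next experiment should go.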